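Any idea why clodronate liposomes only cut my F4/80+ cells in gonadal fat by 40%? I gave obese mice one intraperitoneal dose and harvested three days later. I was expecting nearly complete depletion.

Most likely one dose wasn't enough. Liposomes penetrate a large obese fat pad poorly, and monocytes quickly replace the cells you kill, so 40% at day three is unsurprising. Your gate may also understate the effect.

These are the causes I'd consider, in order:

- Exposure was too low or too brief. With the usual 5 mg/mL suspension, give about 10 µL per gram of body weight every three to four days for three doses, and harvest 48 hours after the last. Alternate sides and avoid injecting into the pad itself. Pilot this first and weigh daily, as repeated dosing can make mice ill.
- Other cells are filling the gate. Eosinophils and incoming monocytes also carry F4/80, and clodronate can provoke an inflammatory influx. Gate live CD45+ CD64+ F4/80+ cells, excluding Siglec-F, Ly6G and Ly6C-high cells. Use counting beads and report cells per pad and per gram, since percentages can mislead.
- The liposomes were settled or damaged. Store them at 4°C, never freeze them, and bring them to room temperature. Invert the syringe just before each injection, because they settle quickly.

To tell these apart, give one dose and harvest three mice each at days one and three, alongside PBS liposome controls. Take a peritoneal lavage before removing the fat. If the large F4/80-high peritoneal macrophages survive, suspect the batch or injection. If they vanish but fat macrophages persist at both times, access is the limit. A deep drop followed by recovery, with many Ly6C-high cells, means replacement.

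Fix a piece of each pad for F4/80 and perilipin staining too, because lipid-laden macrophages in crown-like structures can float away during digestion and escape your counts.

Even with repeat dosing, expect some survivors, and expect liver and spleen macrophages to be hit as well, which matters for metabolic readouts. If you need deeper depletion, try CSF1R blockade with antibody or PLX5622, or CD11c-DTR marrow chimeras for the obesity-associated subset.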